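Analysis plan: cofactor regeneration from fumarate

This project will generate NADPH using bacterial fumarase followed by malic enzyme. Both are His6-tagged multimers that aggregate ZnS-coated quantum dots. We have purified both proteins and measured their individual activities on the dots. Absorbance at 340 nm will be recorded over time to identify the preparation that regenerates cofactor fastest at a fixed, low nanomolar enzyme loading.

Most people would first combine the proteins and then add dots. We will use that only as a reference, because loading in reaction order should give more flux, probably by influencing which enzymes become neighbors during rapid binding. Findings elsewhere are mixed, so we will verify this with five preparations.

- The forward preparation receives dots, fumarase and, 10 minutes later, malic enzyme.
- The portioned preparation receives half the dots, fumarase, the remaining dots and malic enzyme, at 10-minute intervals.
- The reference receives both enzymes and then dots.
- The backward preparation receives dots, malic enzyme and, 10 minutes later, fumarase.
- The free control receives no dots.

Each will be assembled three times, with identical enzyme concentrations and final incubation. We will then add fumarate and cofactors and read without shaking.

The primary outcome will be NADPH formed in a fixed early window. Among the clustered samples, we expect portioned to lead, followed by forward, reference and backward. We will adopt whichever proves fastest and then titrate its dots with enzyme held constant.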